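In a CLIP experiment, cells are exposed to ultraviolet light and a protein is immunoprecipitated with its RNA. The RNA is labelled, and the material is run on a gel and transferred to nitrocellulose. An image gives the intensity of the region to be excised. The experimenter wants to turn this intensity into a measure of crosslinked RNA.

After local background subtraction, intensity is S = C + N, where C is crosslinked RNA and N is non-crosslinked RNA that the membrane retains. Thus S alone overstates C. Equal unirradiated material, processed alongside at the same unsaturated exposure, estimates N, giving C ≈ S − N.

Limited evidence puts N/S near a tenth, occasionally a fifth or more. Because N depends on the product, remeasure it when switching, even to a membrane carrying less contaminating RNA. Appreciable N usually alters eCLIP enrichment little, so compare libraries across membranes before rejecting data.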